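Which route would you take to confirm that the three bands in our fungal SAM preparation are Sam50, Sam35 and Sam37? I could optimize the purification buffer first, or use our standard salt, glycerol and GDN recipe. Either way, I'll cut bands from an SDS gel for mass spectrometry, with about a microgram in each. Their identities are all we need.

Sensitivity is what people generally ask about, and a microgram is plenty. Your standard recipe does leave membrane complexes loose in a mild solution, where they can acquire partners they never had in the cell. SAM makes inverted dimers with open gates, so for structural work you'd include 200 mM arginine from extraction through elution.

Those dimers mislead only when the measurement depends on shape or copy number. Yours may well pair, but SDS will take them apart, and a subunit yields the same peptides whichever assembly it came from.

Use the standard recipe. Stain with Coomassie, excise each band with a clean blade, digest with trypsin, and search the spectra against your fungus's proteome.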